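A microbiome analyst would naturally assume that finding most of a pathway's genes means finding the pathway. Yet stool from people with short bowel syndrome carries several bile acid conversion genes even when the products are nearly absent, probably because other bacteria supply similar genes.

Likewise, someone converting rat fat stromal cells into myelin-forming cells might count those bearing the marker O4. But the factor Sox10 alone switches O4 on without completing conversion. In both unusual settings, a trusted label admits extra members.

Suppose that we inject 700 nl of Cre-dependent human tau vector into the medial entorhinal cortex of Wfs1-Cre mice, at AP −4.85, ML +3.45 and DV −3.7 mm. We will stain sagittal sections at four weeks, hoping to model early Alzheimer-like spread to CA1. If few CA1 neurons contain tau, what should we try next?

One label again defines a population, and beyond the territory where it was checked, it may include others.

| Label | Intended target | Setting | Extra members |
|---|---|---|---|
| Pathway genes | Converting bacteria | Short bowel | Probably other bacteria |
| O4 | Converted cells | Forced Sox10 | Incompletely converted cells |
| Wfs1 | CA1-projecting neurons | Ventral site | Possibly dentate-projecting stellate cells |

We could therefore mistake tau travelling elsewhere for tau travelling poorly, and raise the dose in vain.

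Wfs1-Cre alone does not confine spread to CA1. Although the cellular explanation is unproven, DV −3.7 gives dentate spread with weaker CA1 labelling, whereas DV −3.3 favours CA1. Examine the dentate in the existing sections. Then pilot both depths with a Cre-dependent reporter, stain for Wfs1 and the stellate marker reelin, and locate the axon endings. Repeat the tau injections at −3.3 if that site labels CA1 stratum lacunosum selectively.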